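A malaria parasite gene that resists disruption is easily mistaken for an essential one. Yet the technique sometimes fails on dispensable genes, and where most genes are dispensable, those failures can outnumber real requirements.

Likewise, RNA sequencing software occasionally splits an ordinary read between two similar stretches of genome and reports a splice. Across millions of reads, imaginary introns accumulate. In both cases, occasional mistakes on an uneventful majority swell the interesting minority.

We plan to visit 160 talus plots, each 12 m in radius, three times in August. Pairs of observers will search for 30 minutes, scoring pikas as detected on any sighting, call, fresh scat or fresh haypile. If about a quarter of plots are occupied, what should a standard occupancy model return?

Most plots are empty, and each offers repeated chances for a mistake that the model must believe. Like dispensable genes or unspliced reads, they will supply false positives, here through old sign judged fresh and neighbours' calls placed inside the boundary. Expect an estimate above a quarter. Since we cannot certify plots as empty, we measure the error with help from those certainly occupied.

1. Record each sign separately, coding old sign and calls not clearly inside as zero.
2. Grade confident sightings, mucus-bound fresh scat, and fresh scat with a fresh haypile as unambiguous. Other detections, including calls, are ambiguous.
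3. Fit true and false detection probabilities for each sign, fixing false detection at zero for unambiguous records.
4. Refit without the scat-plus-haypile rule, which rests on judgment, and compare occupancy.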